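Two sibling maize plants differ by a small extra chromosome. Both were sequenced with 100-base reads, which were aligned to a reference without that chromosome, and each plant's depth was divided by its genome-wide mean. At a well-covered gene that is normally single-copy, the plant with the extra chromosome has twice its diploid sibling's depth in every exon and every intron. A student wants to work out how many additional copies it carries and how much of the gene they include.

Depth is proportional to the number of copies whose reads align. With two native copies and n extras, whose reads align with relative efficiency f, the ratio is R = (2 + fn)/2.

Missing introns give f = 0, and badly diverged introns can approach it. That is why exon-only excess cannot establish a retrocopy and calls for structural evidence.

Here the introns rise as much as the exons, so they are present and aligning. Taking f = 1 gives the usual n = 2R − 2. The student can report about two extra copies spanning the whole gene.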